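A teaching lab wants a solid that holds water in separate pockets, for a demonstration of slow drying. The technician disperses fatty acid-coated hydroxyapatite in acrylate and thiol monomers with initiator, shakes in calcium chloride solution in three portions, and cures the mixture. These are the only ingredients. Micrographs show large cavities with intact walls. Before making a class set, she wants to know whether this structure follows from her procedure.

Shaking creates droplets, particles anchor around them, and curing preserves the films between them as walls. Opening those walls would take surfactant. A small dose can destabilize the emulsion if premixed, yet leave pores closed if added last, so it would go in, diluted in monomer, before the final water portion. Results with that timing vary between labs and need checking.

Here, however, there is no surfactant to schedule, and sealed pockets are the goal. She should keep her procedure and confirm intact walls on a fractured sample.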